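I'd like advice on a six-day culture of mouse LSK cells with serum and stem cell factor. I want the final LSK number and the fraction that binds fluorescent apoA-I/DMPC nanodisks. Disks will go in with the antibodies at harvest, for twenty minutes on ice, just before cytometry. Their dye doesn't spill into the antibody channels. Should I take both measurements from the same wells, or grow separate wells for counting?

Spectral overlap is the usual fear, but your dye avoids it. The subtler issue is that a probe brings material with it, and that material can change the population being measured. These disks can do so. Over days in culture, even empty ones can increase total and absolute LSK numbers, without detectable β-catenin stabilization and contrary to expectations from HDL in fat-fed mice.

That expansion needs time in a growing culture, though. Your cells will finish growing before they meet a disk, and won't multiply during twenty minutes on ice. Use the same wells. Multiply the viable count by the LSK fraction, and read disk binding within that gate.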